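A fly geneticist naturally assumes that a driver line merely switches on other genes. Yet the ovarian driver 109-30-Gal4 sits inside the gene sickie and behaves as a mutant of it. Combined with a lethal sickie allele, it yields essentially none of the expected adults.

A virologist likewise assumes that a mutant and its repaired control differ at one site. Purification and passage can leave them with many other differences, which repeat faithfully in every replicate. Both researchers are measuring more than the label describes.

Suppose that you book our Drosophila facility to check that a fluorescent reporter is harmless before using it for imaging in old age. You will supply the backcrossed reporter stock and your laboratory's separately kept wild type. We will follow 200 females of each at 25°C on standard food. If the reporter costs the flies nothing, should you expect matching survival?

Here the wild type is taken on trust, and any unlisted burden in either stock will be scored as an effect of the reporter. Backcrossing addresses stray mutations, but leaves contagious passengers. An infected reporter stock could look damaged, while an infected wild type could let a harmful reporter pass, or make a harmless one appear to add 30–60% to life.

Expect a match only once infection is excluded. Nora virus is widespread in outwardly healthy stocks and probably shortens life, although the evidence is correlational. A control median of 45–60 days does not clear it. Send us flies at least three weeks old from each stock for RT-qPCR. If either is positive, allow two generations for us to bleach embryos of both (3%, three minutes), rinse twice, and add cultured commensals. Please don't seed the vials with your used food. Because reinfection happens, we retest before collection and again in each aged cohort.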